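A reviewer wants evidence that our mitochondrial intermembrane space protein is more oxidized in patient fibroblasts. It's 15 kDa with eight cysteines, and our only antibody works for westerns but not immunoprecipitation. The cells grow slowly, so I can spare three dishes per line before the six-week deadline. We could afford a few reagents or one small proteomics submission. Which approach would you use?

I'd use a thiol mass-shift assay with your western antibody. AMS adds about 0.5 kDa per cysteine, which is resolvable on a 15 kDa protein. Blocking free thiols first, then reducing and labeling, makes the oxidized protein run higher.

1. Spend two weeks optimizing on any fast-growing human line, checking that the antibody recognizes the labeled protein.
2. Harvest your three dishes per line on separate days, matching patient and control for passage and confluence. Rinse quickly with cold PBS containing 20 mM NEM, then scrape into cold 10% TCA. Skip trypsinization and mitochondrial isolation, which allow oxidation.
3. Pellet, wash twice with cold acetone, and dissolve in 6 M urea, 2% SDS, 1 mM EDTA and 100 mM HEPES, pH 7, with 50 mM NEM. Block for an hour at 37 °C.
4. Precipitate and wash away the NEM, then reduce with 10 mM TCEP for 20 minutes at 50 °C. Intermembrane space disulfides can be stubborn, so also try 95 °C in the pilot.
5. Precipitate again and label with 15 mM AMS for an hour in the dark. Avoid overdrying the pellets, which makes them hard to dissolve.
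6. Run a 16% Tricine gel, transfer to 0.2 micron PVDF, and quantify each species as a fraction of the lane's signal.

Include an aliquot reduced before NEM for zero shift, one reduced and labeled without any NEM for maximum shift, and one without TCEP to check blocking. Make the standards from your pilot line, along with a diamide-treated positive control. Structural disulfides may give a shift even in healthy cells, so look for a change in distribution.

If the bands are too close, try a 1.2 or 2 kDa PEG maleimide, bearing in mind that PEG can impair transfer and antibody binding. I'd choose differential alkylation proteomics only if labeling destroys the epitope or the reviewer wants specific residues, since without enrichment it could miss your peptides.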